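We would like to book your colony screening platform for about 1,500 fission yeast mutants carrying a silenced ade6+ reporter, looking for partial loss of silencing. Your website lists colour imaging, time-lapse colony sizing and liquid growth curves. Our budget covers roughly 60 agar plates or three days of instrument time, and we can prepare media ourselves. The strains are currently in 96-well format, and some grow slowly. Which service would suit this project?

Colony sizing without adenine suits this best. Colour finds strong defects well, but intermediate pinks give many false leads, probably from pigment mutants.

- Rearray to 384 format, giving five plates per set with wild type, clr4Δ and a mild control such as sir2Δ on each.
- Run four replicates on PMG lacking only adenine and two on low adenine (about 10 mg/L) for supporting colour, using 30 plates.
- Use ten more for rearraying and fully supplemented controls to correct for slow growth, leaving 20 for retests.

Incubate at 30 to 32°C off the instrument and image at about days five and seven. Pilot both readouts with known mutants first, since performance may vary with reporter site and imaging.

Shortlist all strong and intermediate growers, whatever their colour, though the weakest defects may be missed. Confirm by deletion PCR and RT-qPCR of native transcripts. Continuous time-lapse is best saved for quantifying that shortlist.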